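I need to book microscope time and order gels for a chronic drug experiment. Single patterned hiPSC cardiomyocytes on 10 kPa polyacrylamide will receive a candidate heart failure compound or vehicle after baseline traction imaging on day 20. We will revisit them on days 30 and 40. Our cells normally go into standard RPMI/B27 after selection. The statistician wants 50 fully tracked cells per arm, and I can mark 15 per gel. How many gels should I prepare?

Budget about 20 gels, but change the feed first, because the count depends on survival. Cells returned to glucose look stronger at baseline, then tend to fade and die earlier. You would lose extra cells and test your compound against a deteriorating control.

Select from day 12 in glucose-free RPMI 1640 containing glutamine, B27 with insulin and 4 mM sodium DL-lactate, then leave both arms in it until day 40. Skip glucose recovery. Replate near day 17 with 5 µM Y-27632 and 5% KnockOut Serum Replacement, withdraw both after 24 hours, and feed on alternate days.

Even then, expect to lose about two thirds. Starting cells equal the final requirement divided by retention, so 50 ÷ (1/3) = 150 cells, or ten gels per arm. Add more if the compound might reduce survival.

Pace at 1 Hz, compare geometric means of each cell's force relative to baseline, and give retention for each arm.

Not every lab finds lactate beneficial. Before ordering everything, take vehicle-treated cells to day 40 in each medium and recalculate from your own retention.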